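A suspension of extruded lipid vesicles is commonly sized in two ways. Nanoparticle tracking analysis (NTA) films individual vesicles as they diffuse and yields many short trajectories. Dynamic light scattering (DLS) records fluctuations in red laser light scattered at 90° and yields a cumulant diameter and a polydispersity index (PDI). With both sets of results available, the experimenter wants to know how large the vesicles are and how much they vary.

Each trajectory samples a diffusion coefficient noisily, so sizing tracks directly adds false variance. Instead, fit bin counts Nᵢ by iterative maximum likelihood, starting uniformly and stopping when chi-squared for the mean squared displacement histogram changes by under 1%.

DLS sees each vesicle in proportion to its brightness. A thin shell's scattering amplitude scales with its area, and interference contributes sin(qd/2)/(qd/2), for diameter d and scattering vector q. Squaring gives d⁴[sin(qd/2)/(qd/2)]².

Multiplying the counts by this weight seems logical. Yet here it crests near 225 nm and reaches zero at d = 2π/q, roughly 350 nm, suppressing both tails. Undetected vesicles stay missing. This probably explains why conversion leaves relative variance around 40% below PDI while scarcely reconciling the means, making mixed sizes look uniform.

Therefore, keep pᵢ = Nᵢ/ΣNᵢ. Compare m = Σpᵢdᵢ with the cumulant diameter, usually expecting it to be 0–20% lower. Judge uniformity from RV = Σpᵢ(dᵢ − m)²/m² and PDI together, expecting agreement within about 0.05. That agreement is empirical and thinly tested, so verify it across your own preparations.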